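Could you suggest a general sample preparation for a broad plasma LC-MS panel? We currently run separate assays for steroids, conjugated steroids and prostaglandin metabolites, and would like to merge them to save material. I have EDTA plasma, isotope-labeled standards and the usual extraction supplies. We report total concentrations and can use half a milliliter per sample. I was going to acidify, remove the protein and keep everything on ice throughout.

Analytes that are attached to protein when it precipitates can end up in the pellet. Your best remedy is a little proteolysis beforehand. Acidification is less dependable, since phosphoric acid can actually cost you recovery, though other acids may behave differently. Constant chilling is unnecessary unless you include labile compounds, such as parent prostaglandins, which need stability testing.

Once the standards are mixed in, give each sample 10 µL of 20 mg/mL proteinase K and 10 µL of 0.25 M calcium chloride, with no acid. Incubate with strong shaking for a quarter of an hour at 37 °C.

Only then introduce 250 µL of 0.1 M zinc sulfate and 500 µL of cold methanol. Working at 4 °C, shake for ten minutes and centrifuge for ten at 3,200 × g. Adding 450 µL of water to 750 µL of supernatant gives about 25% methanol, ready for conditioned HLB. Water and 5% acetonitrile serve as washes, and acetonitrile as eluent.

This has not been widely replicated, so measure the benefit against undigested aliquots using raw peak areas.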